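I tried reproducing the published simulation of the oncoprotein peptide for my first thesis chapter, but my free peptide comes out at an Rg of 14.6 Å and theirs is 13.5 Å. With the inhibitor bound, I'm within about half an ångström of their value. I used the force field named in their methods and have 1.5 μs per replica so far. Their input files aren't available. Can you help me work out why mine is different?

My best bet is incomplete sampling, possibly in their run as well as yours. A free disordered peptide can take microseconds to move between compact and extended states, and a 1.1 Å gap may be within the combined uncertainty. An inhibitor can narrow the ensemble, which would explain the closer bound result.

Check this first with the data you have. Drop the initial 20%, plot the running mean Rg, and estimate the error by block averaging. Compare independent runs or, if this is replica exchange, use only the unscaled or target-temperature replica for the mean and check that the demultiplexed trajectories each visit both compact and extended states. Drift or an uncertainty approaching 1 Å calls for longer runs, ideally including a repeat from a compact start.

Also check that "free" means the same thing in both cases. Unbound frames from an inhibitor run can be more expanded than the peptide simulated alone, even when the run looks converged, possibly because the inhibitor captures compact conformations. If your value comes from such frames, run the peptide alone with matched settings and compare that.

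If 14.6 Å holds steady, the next suspect is the water model or force field variant. TIP4P-D generally gives more expanded chains than TIP3P, and even standard and CHARMM-modified TIP3P differ. Compare those, then terminal caps, protonation, salt, temperature and box size, since a cramped box can distort extended states. Agreement with the inhibitor bound doesn't clear these, because binding can mask them. Rerun the free peptide with the likeliest mismatch changed.

Other analysis differences are less likely but take minutes to exclude. Make the molecule whole across periodic boundaries, and match their atom selection, mass weighting and discarded time. If they show an Rg histogram, overlay yours. The same peaks with different heights suggest sampling, whereas shifted peaks point towards setup or analysis.

It's also worth emailing the authors now for the topology and run parameters, which are often shared on request. If the gap survives all this, report both values with your uncertainty and compare against any SAXS or NMR data. A documented difference is a sound thesis result, so don't tune settings to hit 13.5 Å.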